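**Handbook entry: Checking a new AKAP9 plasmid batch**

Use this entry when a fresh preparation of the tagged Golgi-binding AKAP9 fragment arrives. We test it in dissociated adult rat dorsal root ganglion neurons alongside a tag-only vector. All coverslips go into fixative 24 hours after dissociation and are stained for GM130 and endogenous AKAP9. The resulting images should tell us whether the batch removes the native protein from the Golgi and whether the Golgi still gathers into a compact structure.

These images arise as the Golgi, fragmented after dissociation, recompacts over about a day and recruits AKAP9. The expressed fragment competes for its binding sites, so successful displacement appears as weaker endogenous staining within the GM130 outline.

Prolonged expression reduces viability. That matters when neurons are followed for days, because dying cells look like failures to regrow, and such work needs fluorescently marked CRISPR knockout. Here every coverslip is fixed at 24 hours, so use the fragment as usual.

1. **Nucleofect about one million fresh cells per reaction.** Use 0.5–1 µg per plasmid and no more than 2 µg altogether. Delivery before plating lets the fragment appear while the Golgi reassembles.
2. **Prepare the tag-only control in the same way.** This accounts for the effects of nucleofection and of the tag.
3. **Replace the medium after two hours.** This removes debris and residual nucleofection solution.
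4. **Fix both groups at 24 hours.** Recruitment changes with time, so unequal ages could create a false difference.
5. **Stain for GM130 and AKAP9.** Choose an AKAP9 antibody that recognises a region outside the fragment, or the fragment itself will contribute signal.
6. **Image intact, tagged neurons with identical settings.** Intensities are comparable only when acquisition is constant and pixels are unsaturated.
7. **Measure the coded images.** Outline the Golgi using GM130, record its area and number of pieces, and measure background-subtracted AKAP9 intensity inside it. Coding keeps expectations from influencing the outlines.
8. **Compare averages by culture preparation.** Cells from one preparation are not independent replicates. Accept the batch if Golgi AKAP9 is consistently lower than in controls, and report compaction separately.

Record the batch as validated for displacement at 24 hours. This check does not establish how healthy the neurons would be later.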